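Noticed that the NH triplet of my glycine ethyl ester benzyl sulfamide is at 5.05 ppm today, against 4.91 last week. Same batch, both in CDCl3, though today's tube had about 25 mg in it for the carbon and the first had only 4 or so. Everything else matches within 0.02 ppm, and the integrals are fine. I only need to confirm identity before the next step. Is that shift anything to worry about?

No, that shift is nothing to worry about. Sulfamide NH protons hydrogen bond to neighbouring molecules, and CDCl3 does little to compete, so they move downfield as the concentration rises. A change of 0.14 ppm for about six times as much sample is quite ordinary, and it is in the expected direction. Small differences in water content or probe temperature can contribute too.

The carbon-bound protons are the ones to trust for identity, and yours match within 0.02 ppm with the right integrals. The NH is also still a triplet, so it is still coupled to its neighbouring methylene. Provided the carbon spectrum shows the expected lines, carry on with the next step. You can recover the 25 mg by evaporating the NMR sample.

For the write-up, quote the shifts from one spectrum and note the approximate concentration. If you ever want NH shifts that compare well between batches, use DMSO-d6, where they depend much less on concentration.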